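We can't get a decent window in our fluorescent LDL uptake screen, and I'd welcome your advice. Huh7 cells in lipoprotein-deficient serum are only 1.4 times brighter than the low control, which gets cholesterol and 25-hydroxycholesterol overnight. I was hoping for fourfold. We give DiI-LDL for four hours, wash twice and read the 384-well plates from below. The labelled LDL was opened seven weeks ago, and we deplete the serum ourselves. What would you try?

I'd suspect background fluorescence first, made worse by ageing DiI-LDL. Two washes leave a fair amount behind in 384-well plates, and seven weeks is long enough for LDL to aggregate or oxidise, after which it sticks to surfaces and enters cells independently of LDLR. A bottom read counts all of it.

One plate should sort this out. Compare old and fresh DiI-LDL in your serum and a commercial lipoprotein-deficient serum, each with high and low controls. Include cell-free wells with probe, cells without probe, and wells with a 20- to 50-fold excess of unlabelled LDL to define nonspecific signal. Look under a microscope too: you want intracellular puncta, with no bright clumps or glowing plastic.

If the blanks or competed wells are bright, use fresh probe at 5 to 10 µg/mL, stored at 4 °C and never frozen or vortexed. Wash four times with cold PBS containing calcium, magnesium and 0.2% BSA, then read in clear buffer. Set the focal height on the cell layer and normalise to Hoechst to catch cell loss.

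Next most likely is a weak high control. If commercial serum gives more uptake, your depletion is incomplete, which a cholesterol assay against the starting serum will confirm. Rinse off the growth medium, allow 24 to 48 hours in 5% deficient serum, and aim for 70 to 80% confluence at the read. An overnight statin, such as 1 µM atorvastatin, shows how much headroom remains.

Finally, if the low control sits well above the competed wells, suppression is incomplete. Give 1 µg/mL 25-HC plus 10 µg/mL cholesterol for a full 24 hours, both from fully dissolved ethanol stocks. Avoid soluble cholesterol preparations such as cyclodextrin complexes here, because in some cells they undo the repression of LDLR by 25-HC. To check yours, include wells with 25-HC alone, and use that as the low control if it reads lower.

If the window stays narrow, switch to imaging puncta per cell, using flow cytometry to establish the true biological range. Judge the result by Z-prime, since a tight threefold window scoring around 0.5 will screen perfectly well.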